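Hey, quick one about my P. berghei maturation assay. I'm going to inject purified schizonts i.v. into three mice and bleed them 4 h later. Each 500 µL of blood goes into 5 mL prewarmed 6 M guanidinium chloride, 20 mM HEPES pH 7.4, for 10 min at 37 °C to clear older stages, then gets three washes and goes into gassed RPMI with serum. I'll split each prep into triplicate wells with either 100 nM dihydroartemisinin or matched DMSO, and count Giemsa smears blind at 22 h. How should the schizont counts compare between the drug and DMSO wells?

I'll start with what the parasites are like at the bleed. Four hours after injection, they should mostly be young rings, which need intact red cells for the rest of the cycle. Clearing older stages therefore requires something that spares both the ring and its host cell.

That makes me stop at the guanidinium. Adding 500 µL of blood to 5 mL leaves it at about 5.5 M, a concentration used to unfold proteins and dissolve biological samples. Selective lysis, as with sorbitol in P. falciparum, relies on the greater permeability of cells holding older parasites. A denaturant this strong needs no such route, because it wrecks the membrane proteins, cytoskeleton and haemoglobin of every red cell, and then the parasite's own proteins. For the assay to work, a good fraction of rings would have to survive ten minutes of this, and I expect essentially none to do so.

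Could the other steps rescue them? HEPES only holds the pH, and warming to 37 °C speeds the damage. The washes remove guanidinium but cannot rebuild cells, and dilution may just precipitate denatured protein. Serum and gassed RPMI will have nothing living to support. I also wonder about DMSO toxicity, but at around 0.1% or less it should be negligible, and it is matched.

So I expect essentially zero schizonts in both the drug and DMSO wells, with debris on the smears, which says nothing about dihydroartemisinin. I would drop the guanidinium, since purified schizonts and a 4 h bleed already give good synchrony. I'd collect into heparin, wash in medium, confirm rings on a starting smear and culture directly. Then the DMSO wells should accumulate schizonts by 22 h, because P. berghei schizonts generally don't rupture in culture, while 100 nM dihydroartemisinin should leave very few, with mostly arrested or pyknotic parasites.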